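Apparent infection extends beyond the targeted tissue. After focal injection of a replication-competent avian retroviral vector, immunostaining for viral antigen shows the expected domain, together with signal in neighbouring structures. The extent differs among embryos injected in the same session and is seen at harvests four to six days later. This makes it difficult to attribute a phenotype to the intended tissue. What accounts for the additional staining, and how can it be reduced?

The likeliest cause is secondary spread: infected cells keep releasing virus, which reaches dividing neighbours over four to six days. Variable leakage at injection adds to it and explains much of the difference between embryos.

Stain a few embryos at 24 to 36 hours. Early ectopic signal suggests leakage, so use a finer needle and smaller volume with Fast Green, pause before withdrawing, and discard visible spills. If the domain starts tight and widens, inject later or harvest sooner.

If you stain for Gag (p19 or p27), some patches may be endogenous, even in SPF eggs. Expression varies among embryos, so negative uninjected controls can't exclude it. Confirm with an antiserum or in situ probe specific to your vector's envelope subgroup (A to D, as endogenous loci are E).

For strict confinement, use a replication-defective vector, electroporate a transposon with a tissue-specific enhancer, or graft infected tissue into a host resistant to that envelope subgroup. Meanwhile, map infection in every embryo and check whether the phenotype holds in those with confined staining.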